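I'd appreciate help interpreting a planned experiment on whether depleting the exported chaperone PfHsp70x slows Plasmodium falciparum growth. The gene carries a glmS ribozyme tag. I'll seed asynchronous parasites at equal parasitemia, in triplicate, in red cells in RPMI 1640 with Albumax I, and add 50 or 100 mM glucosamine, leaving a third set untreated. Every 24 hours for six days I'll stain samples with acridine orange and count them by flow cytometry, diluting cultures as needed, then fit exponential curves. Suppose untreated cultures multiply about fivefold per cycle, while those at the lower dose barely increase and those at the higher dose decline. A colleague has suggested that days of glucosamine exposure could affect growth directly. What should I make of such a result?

Let's start with what we are adding to the medium. Glucosamine is meant to enter the parasite, become glucosamine-6-phosphate and activate the ribozyme. That usually takes only a few millimolar, and direct growth inhibition can already appear around 5 to 10 mM. We are using 50 and 100 mM, against roughly 11 mM glucose in standard RPMI. At that excess, glucosamine can compete with glucose uptake and phosphorylation and disturb amino sugar metabolism, in an organism that depends heavily on glycolysis.

Then we have what comes with it. If we use the usual hydrochloride, we add roughly 100 or 200 mOsm to medium that starts near 300. Unless we neutralise the stock, we also add a substantial acid load. Six days of that will stress both the parasites and their red cells. Could these effects be large enough to turn fivefold multiplication into stasis or decline? Yes, easily, and they would worsen with dose, just as we would expect a knockdown phenotype to do.

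Our untreated cultures experience none of this, so they cannot separate the explanations. Acridine orange may also count dead or arrested parasites, but that would tend to understate the damage, and it is a minor issue beside the dose.

So your colleague is right, and we should read this result as most likely glucosamine toxicity, with no conclusion about whether PfHsp70x is needed. We would expect parasites without a functional ribozyme to suffer much the same fate. Let's titrate pH-adjusted glucosamine over roughly 1 to 10 mM alongside an inactive-ribozyme (M9) line, or at least the parental line, and confirm depletion by Western blot. We can attribute slower growth to chaperone loss only if it is specific to the active-ribozyme line at a dose that the control tolerates.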